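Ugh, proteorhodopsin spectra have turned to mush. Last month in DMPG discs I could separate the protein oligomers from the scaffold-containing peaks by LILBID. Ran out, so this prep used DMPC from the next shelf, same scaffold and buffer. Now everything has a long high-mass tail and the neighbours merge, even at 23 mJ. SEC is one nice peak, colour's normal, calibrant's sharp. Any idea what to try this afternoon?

The switch to DMPC is the likeliest culprit. More DMPC than DMPG tends to stay attached to the scaffold in LILBID, giving tails that merge neighbouring peaks. Your SEC, colour and calibrant suggest that the protein and instrument are fine.

The real fix is to borrow or order DMPG and remake the prep. Don't settle for just any PG, because the benefit depends on the short saturated chains too, and DOPG clings to the scaffold about as much as PC does. For this afternoon, I'd try the following:

- Desalt an aliquot twice into fresh ammonium acetate at your usual concentration. If the peaks sharpen substantially, salt was contributing.
- Stay at 23 mJ and adjust the droplet overlap and extraction delay, looking for better stripped ions. Expect only a modest gain.
- If the tails persist, add about 0.5 to 1% DDM to an aliquot for 30 to 60 minutes, then exchange into ammonium acetate with about 0.03% DDM. If only the proteorhodopsin carries a particular tag, capture and wash it to remove scaffold and lipid. Detergent can alter the oligomer distribution, so this won't establish the state in discs.

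If you have empty discs of each lipid, run them back to back first at the same laser energy. Both will carry some lipid, but a clearly broader scaffold peak with DMPC would largely settle it. Keep the remaining prep cold and dark, as it should still be good for spectroscopy.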